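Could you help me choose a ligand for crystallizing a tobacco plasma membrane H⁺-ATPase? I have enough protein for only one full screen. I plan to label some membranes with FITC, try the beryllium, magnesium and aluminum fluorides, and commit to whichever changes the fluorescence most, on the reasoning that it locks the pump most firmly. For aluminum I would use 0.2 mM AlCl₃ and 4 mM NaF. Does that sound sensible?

Check the aluminum response before letting it choose your screen. With FITC-labeled gastric pump, 1 mM aluminum plus fluoride gives an outsized drop that is suspect as a conformational signal, while the other analogs give changes near 8%. That need not carry over to your pump at a fifth of the dose, but if it does, your rule will pick aluminum regardless of its merits.

1. Add your exact mixture to native labeled membranes, denatured labeled membranes and free FITC, keeping the pH identical. Fading in either control means interference.
2. Measure the native response across doses and times, alongside inhibition of p-nitrophenyl phosphate hydrolysis, first confirming that this activity is measurable. FITC prevents the use of ATP.
3. Accept the trace only if neither control fades and fluorescence keeps step with inhibition. Otherwise, restrict the fluorescence comparison to the other two analogs.

An unusable trace does not disqualify aluminum fluoride from crystallization, and amplitude does not measure stability. Put all three into small crystallization pilots, and give the full screen to the best performer.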